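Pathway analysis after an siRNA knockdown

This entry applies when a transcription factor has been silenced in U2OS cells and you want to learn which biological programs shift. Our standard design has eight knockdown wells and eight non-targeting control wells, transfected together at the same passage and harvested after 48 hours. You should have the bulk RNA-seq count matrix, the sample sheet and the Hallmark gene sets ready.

Counts like these come from genetically near-identical cells sharing medium and handling, so much of their variation can be read-sampling noise. A gene with mean μ has variance μ + αμ², where α is the dispersion. When α is small, relative noise keeps shrinking as counts rise, and a given fold change scores higher in an abundant gene.

1. Obtain α for each gene by running edgeR on the raw matrix. Do this for every experiment, because cell lines range from about 0.02 to above 0.1, and closely matched wells may fall lower.

2. Apply median-of-ratios normalization and compute SNR = (knockdown mean − control mean)/(knockdown SD + control SD). This signal-to-noise ratio is the default score in gene-set enrichment analysis (GSEA).

3. Arrange genes from lowest to highest mean count, and boxplot SNR in consecutive groups of 1,000. This is the deciding check. Disregard growth in spread below a few tens of counts, but treat steady growth above that as bias.

4. Where there is bias, avoid phenotype permutation. Mixing the labels strips extreme scores out of the null distribution, so any set holding a few abundant responders can appear enriched, however well replicated the experiment. Instead, rank all expressed genes by signed SNR and run preranked GSEA with gene-set permutation. Select the classic statistic so that score size carries no weight.

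5. Where the boxes are even and α is mostly above 0.1, permute phenotypes as normal, since abundance confers little advantage.

6. Audit the output. Distrust sets whose leading edge depends on a handful of high-count genes. Size-matched random sets make a useful negative control and should almost never reach a false discovery rate under 0.05.

7. Report camera results beside key findings. Genes in real programs move together, which flatters gene-set permutation in a way that random sets miss, and camera adjusts for this. Neither form of GSEA is known to be safer in all respects.

This procedure is not established for single-cell experiments.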